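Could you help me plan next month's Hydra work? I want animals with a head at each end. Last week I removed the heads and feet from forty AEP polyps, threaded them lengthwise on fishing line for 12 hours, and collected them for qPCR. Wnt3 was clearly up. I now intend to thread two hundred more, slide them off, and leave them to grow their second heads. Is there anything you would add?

Switch to Basel or 105, and add a second cut. All three strains raise Wnt expression after prolonged wounding, but AEP fails to form ectopic heads, so your qPCR confirms only injury signaling. Thread as before, then cut off the oral half at 12 hours, because the regenerating oral end otherwise suppresses the aboral head. Count ectopic tentacles on day four.

AEP's failure is extrapolated from limited evidence on transverse wounds, so pilot both AEP and Basel before scaling up. Include headless, footless Basel impaled transversely as your positive control.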